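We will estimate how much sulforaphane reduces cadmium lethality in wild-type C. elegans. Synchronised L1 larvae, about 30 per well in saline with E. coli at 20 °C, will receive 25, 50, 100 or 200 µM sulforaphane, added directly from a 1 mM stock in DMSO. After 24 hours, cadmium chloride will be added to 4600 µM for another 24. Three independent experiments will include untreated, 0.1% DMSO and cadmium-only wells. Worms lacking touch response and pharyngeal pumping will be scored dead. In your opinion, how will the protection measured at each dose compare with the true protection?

The measured protection will fall well short of any true protection at 100 and 200 µM, where sulforaphane will probably appear harmful, and it will be unreliable at the two lower doses.

The cause is the dilute stock. Reaching 25, 50, 100 and 200 µM from 1 mM puts 2.5%, 5%, 10% and 20% DMSO in the wells. Over 48 hours, 20% should kill essentially all the larvae without any cadmium, and 10% is likely to kill or severely harm many. At 5%, solvent stress and delayed development will probably mask some benefit. At 2.5%, most larvae should survive the solvent, but altered feeding, growth and stress responses could shift cadmium sensitivity either way. The 0.1% control contains 25 to 200 times less DMSO than the treated wells, so it cannot correct for this.

Prepare a 200 mM stock and bring every treatment, including cadmium alone, to 0.1% DMSO. Include sulforaphane-only wells to confirm that each dose is tolerated.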